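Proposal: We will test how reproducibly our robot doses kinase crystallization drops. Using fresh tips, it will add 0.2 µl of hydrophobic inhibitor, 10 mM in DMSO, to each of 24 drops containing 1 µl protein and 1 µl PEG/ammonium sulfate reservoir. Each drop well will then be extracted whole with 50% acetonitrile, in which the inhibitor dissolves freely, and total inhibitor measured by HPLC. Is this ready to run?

Review: Carryover is the usual objection to a dispensing test, but fresh tips dispose of it.

More interesting is the transfer of a compound from a good solvent into a poor one. Once the good solvent is diluted, much of what it carried can turn solid. A clear DMSO stock can precipitate heavily enough in a PEG/salt drop to prevent crystal growth, and a project seeking crystals might then need another stock solvent, such as a Cremophor EL, ethanol and PEG 400 mixture.

To do harm, however, precipitation must affect what is being measured. Your drops may well cloud, but you extract the entire well, so solid and dissolved inhibitor end up in the same solution and count equally. The total still reports what the robot delivered. Keep the DMSO stock, run the 24 drops as written, and compare their mean and spread with the intended 2 nmol.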